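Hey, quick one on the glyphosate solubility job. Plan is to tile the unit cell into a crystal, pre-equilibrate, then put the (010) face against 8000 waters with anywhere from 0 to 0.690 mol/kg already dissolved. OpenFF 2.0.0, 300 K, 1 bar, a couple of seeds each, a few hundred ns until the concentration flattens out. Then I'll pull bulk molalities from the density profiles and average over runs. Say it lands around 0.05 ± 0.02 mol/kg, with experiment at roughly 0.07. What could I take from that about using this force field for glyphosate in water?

With 8000 waters, each dissolved glyphosate contributes about 0.007 mol/kg. The starting solutions therefore hold between zero and about 100 molecules, the result corresponds to about seven, and experiment to about ten. Scatter of 0.02 mol/kg, or three molecules, is unsurprising at this size.

The main concern is that a perfect (010) face lacks the steps and kinks where molecules most easily attach and leave, so a concentration could flatten because exchange has stalled. The range of starting points tests this directly. An inert surface would leave the pure-water runs near zero and the concentrated runs at several tenths of a mol/kg, which is incompatible with an overall 0.05 ± 0.02. Material deposited from the concentrated solutions also creates edges of its own. A smaller gap between dissolving and growing runs could remain, so the endpoints should be plotted against starting concentration before averaging, and treated as bounds if they differ. It would take a severalfold bias to alter the assessment, and such close endpoints make that unlikely.

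A second limit is that solubility reflects the difference between crystal and solution free energies. Errors in the two can cancel, and for a zwitterion each could be several kJ/mol. That leaves the solubility result intact but restricts what else it validates.

The fair conclusion is that OpenFF 2.0.0, with the chosen water model and protonation state, reproduces glyphosate solubility at 300 K to within the precision of the calculation. The ratio of 0.07 to 0.05 amounts to only about 0.8 kJ/mol, and the gap is no larger than the quoted uncertainty, so it does not establish a systematic underestimate. This supports using the model for similar crystal and solution studies near room temperature, while growth rates, temperature dependence and pH effects would need their own checks.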